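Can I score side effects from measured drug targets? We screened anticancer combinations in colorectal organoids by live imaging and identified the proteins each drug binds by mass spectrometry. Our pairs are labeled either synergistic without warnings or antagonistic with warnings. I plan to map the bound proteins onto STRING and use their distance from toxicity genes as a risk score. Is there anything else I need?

You need a different score. By raw shortest-path separation, the synergistic group tends to sit closer to disease genes and toxicity genes alike, so proximity should not be read as risk. Measuring targets directly does not remove that concern. Having more targets, or more central ones, might explain it, but this is untested. Try unrelated gene sets and random targets matched for number and degree.

Use propagation followed by enrichment. On STRING edges above 400, repeat p ← 0.5Wp + 0.5p₀ until it settles, where W is the normalized adjacency matrix and p₀ weights all of the pair's targets equally. Rank the non-target genes, and cut the curve at its greatest distance from the line joining its endpoints. Test the upper portion by positive-tailed preranked enrichment, using separate disease and toxicity sets of 5–500 genes.

Then run two-sided rank-sum tests on the normalized scores. Disease enrichment should favor synergistic pairs, while general and liver toxicity should run higher in adverse pairs. Heart and nerve toxicity can still point backward, so check those sets for overlap with your colorectal genes.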